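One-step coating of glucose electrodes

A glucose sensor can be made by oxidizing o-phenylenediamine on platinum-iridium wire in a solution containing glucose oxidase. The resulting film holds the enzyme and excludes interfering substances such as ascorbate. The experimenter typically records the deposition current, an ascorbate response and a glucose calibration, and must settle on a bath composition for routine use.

Monomer concentration deserves attention first. Begin near saturation, at 300 mM, and deposit for 15 minutes at +0.7 V versus saturated calomel. Dilution is tempting because a few millimolar still seals the wire and leaves more enzyme per monomer. Neither fact predicts active enzyme loading. At 10 mM, sensitivity may be tens of times lower with ascorbate blocking almost unchanged. Enzyme is the safer economy, as 1 mg/mL generally suffices in concentrated monomer.

Calibrate several electrodes per recipe toward saturation and fit J = Jmax/(1 + KM/[glucose]). A low Jmax suggests little active enzyme, and a high KM suggests hindered access. To rule out poor detection, divide the glucose slope by the same electrode's hydrogen peroxide slope, for which about 2% is good. Select the recipe giving the lowest ratio of ascorbate current to glucose current, at 1 mM each or at sample concentrations.

The evidence is limited, and laboratories do not all find the same trend. Confirm it in your own apparatus by lowering the monomer stepwise against undiluted controls.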